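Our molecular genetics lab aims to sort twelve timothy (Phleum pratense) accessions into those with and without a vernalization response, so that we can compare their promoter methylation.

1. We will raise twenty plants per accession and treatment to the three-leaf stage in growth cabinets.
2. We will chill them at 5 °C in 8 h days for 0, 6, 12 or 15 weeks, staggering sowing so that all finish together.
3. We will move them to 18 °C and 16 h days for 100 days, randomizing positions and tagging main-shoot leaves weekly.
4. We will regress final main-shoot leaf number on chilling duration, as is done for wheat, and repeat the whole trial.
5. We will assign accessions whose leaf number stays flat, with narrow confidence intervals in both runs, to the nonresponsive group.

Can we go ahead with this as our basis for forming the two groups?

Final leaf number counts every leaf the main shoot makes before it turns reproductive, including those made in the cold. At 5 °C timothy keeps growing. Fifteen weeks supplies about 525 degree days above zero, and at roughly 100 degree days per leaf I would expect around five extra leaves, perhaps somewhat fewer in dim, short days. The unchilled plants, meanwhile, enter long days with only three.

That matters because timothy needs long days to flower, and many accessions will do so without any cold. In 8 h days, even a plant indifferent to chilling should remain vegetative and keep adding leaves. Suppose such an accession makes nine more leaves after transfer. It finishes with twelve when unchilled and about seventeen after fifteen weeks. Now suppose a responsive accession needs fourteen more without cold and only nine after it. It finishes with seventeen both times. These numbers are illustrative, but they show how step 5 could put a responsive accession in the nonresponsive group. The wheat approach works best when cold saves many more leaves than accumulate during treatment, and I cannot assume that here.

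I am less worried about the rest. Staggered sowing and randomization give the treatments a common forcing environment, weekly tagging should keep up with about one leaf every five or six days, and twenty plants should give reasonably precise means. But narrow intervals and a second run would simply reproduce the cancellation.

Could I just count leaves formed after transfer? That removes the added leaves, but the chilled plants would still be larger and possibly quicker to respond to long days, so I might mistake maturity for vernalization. And would any corrected count tell me whether cold promotes flowering? That assumes a shoot keeps making leaves for as long as flowering is delayed. Timothy is a perennial that tillers freely, so an unchilled main shoot might slow or stall while side shoots grow. Cold could then bring heading forward by weeks with hardly any change in leaf number, however well I matched the controls.

The plants will be in long days for 100 days anyway, so I can observe flowering itself. I would replace steps 4 and 5 with a comparison of days to heading and the proportion heading across chilling durations, still in two runs, keeping plants that never head as censored observations. A small advance might reflect size alone, so I would leave borderline accessions unassigned.

Accessions that head clearly sooner, more completely or only after chilling would form the responsive group. Those that head just as quickly and fully without cold would form the nonresponsive group, with both labels stated for 16 h days. Flat leaf counts alone would leave the response undetermined.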